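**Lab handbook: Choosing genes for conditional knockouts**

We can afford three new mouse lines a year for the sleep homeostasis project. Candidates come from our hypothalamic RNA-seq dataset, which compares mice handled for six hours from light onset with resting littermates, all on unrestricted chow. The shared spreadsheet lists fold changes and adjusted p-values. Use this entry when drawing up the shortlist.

1. Hold off ranking by fold change. Handled mice can drop around 5% in weight despite available food, so you could spend a year knocking out a hunger gene.
2. Check our protocol, because results differ between labs. Measure spillage-corrected intake, which may be flat or more than doubled. Compare each mouse's final weight with its mean at that hour on two baseline days, which removes the daily rhythm.
3. If handled mice eat more, repeat with matched intake or no food in either group. Weigh them regardless, as they may still be in deficit.
4. If they lose weight, run fed sleepers, fed handled mice and sleepers fasted for those six hours. Pair-feeding alone would miss the deficit. Tune the fast to match the loss, and record sleep, since hunger can prevent it.
5. Collect at the same circadian time without refeeding, to avoid rebound eating. Assay corticosterone, because both treatments raise it.
6. Shortlist genes that separate handled mice from both sleeping groups. Favor those that persist, against diet-matched sleepers, when supplements prevent weight loss. These controls are reasoned but still need validation.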